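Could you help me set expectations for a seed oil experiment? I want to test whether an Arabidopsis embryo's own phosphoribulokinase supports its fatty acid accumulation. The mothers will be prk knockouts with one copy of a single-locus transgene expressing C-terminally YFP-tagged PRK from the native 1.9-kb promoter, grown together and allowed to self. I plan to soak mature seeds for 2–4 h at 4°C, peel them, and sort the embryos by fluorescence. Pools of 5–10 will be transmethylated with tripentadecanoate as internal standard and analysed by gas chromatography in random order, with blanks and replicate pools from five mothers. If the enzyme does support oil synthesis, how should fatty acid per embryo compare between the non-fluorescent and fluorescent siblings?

Let's draw the cross first. Each mother gives roughly one quarter embryos with no transgene and three quarters with one or two copies. All develop on the same rescued plant, so we are comparing embryo genotypes with a shared maternal supply.

Fluorescence sorting is easiest with markers designed to remain bright in dry seed, whereas we have a photosynthetic enzyme whose abundance may fall during maturation. If its signal vanished in many carriers, our dark pool would be diluted and the difference would shrink. But we only need presence versus absence, embryos retain their plastids, YFP is fairly stable, and peeling removes the obscuring coat. Sorting should be workable. About one quarter dark embryos, backed by genotyping a few, would confirm it.

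The chemistry relies on having enough lipid and on that lipid staying put during handling. An Arabidopsis embryo holds roughly 5 to 7 μg of fatty acid, so five to ten give ample material for gas chromatography. A few hours at 4°C is too short and cold for appreciable oil mobilisation. Peeling removes the endosperm oil from both classes, and the triglyceride standard follows the embryo oil through transmethylation.

Could the nulls simply fail to develop? They cannot grow photoautotrophically as seedlings, but as embryos they receive maternal sucrose, so we expect them to fill. What they lose is the ribulose bisphosphate that lets Rubisco recapture carbon dioxide released during fatty acid synthesis.

If the enzyme supports oil synthesis, we should therefore see less fatty acid per embryo in the non-fluorescent siblings, consistently across mothers, with plenty still remaining. A rough expectation is a deficit of 10 to 30%. Carbon recapture alone could account for up to about a sixth, and knock-on effects on photosynthesis or growth could add more. That would show that the embryo's own enzyme supports accumulation, without attributing the whole deficit to carbon recycling.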